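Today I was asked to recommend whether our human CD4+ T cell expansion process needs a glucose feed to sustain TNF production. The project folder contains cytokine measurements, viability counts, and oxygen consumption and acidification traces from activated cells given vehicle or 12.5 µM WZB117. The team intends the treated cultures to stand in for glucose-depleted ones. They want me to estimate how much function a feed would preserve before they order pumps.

Most people would take the TNF lost under the drug as the amount a feed could save. That could oversell the pumps. WZB117 can weaken respiration in these cells from 1 µM, yet needs nearly 100 µM to silence glycolysis. Results conflict across labs, and the consequence for cytokines is uncertain, so I'll check first.

After baseline readings in glutamine-containing, glucose-free medium, I'll apply vehicle or 1, 5, 12.5, 25, 50 and 100 µM separately for 25 minutes. My key number is oxygen consumption after treatment over baseline, normalized to vehicle, since blocked import can't explain a decline without glucose. Then I'll inject 1 g/L glucose, followed by 4.5 g/L 2-deoxyglucose for confirmation. Glycolytic inhibition equals one minus the drug-to-vehicle ratio of acidification rises.

A usable stand-in must strongly suppress glycolysis while preserving respiration and viability across donors, in our medium and over our exposure time. I doubt any dose will. Failing that, I'll base the purchase on TNF after glucose withdrawal and add-back, and see whether matched respiratory inhibition mimics the drug.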